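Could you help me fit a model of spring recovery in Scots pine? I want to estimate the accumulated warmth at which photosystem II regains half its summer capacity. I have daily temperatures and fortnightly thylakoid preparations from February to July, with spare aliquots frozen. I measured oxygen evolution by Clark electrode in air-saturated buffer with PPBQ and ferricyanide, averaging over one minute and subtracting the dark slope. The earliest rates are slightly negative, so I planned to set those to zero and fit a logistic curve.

Remeasure the spare aliquots before fitting anything. Your negative rates point to light-driven oxygen uptake, which persists in pine thylakoids despite both acceptors and escapes dark subtraction. It is stronger after cold acclimation, so your curve would mix PSII recovery with declining uptake. Early-spring material that looks inactive in air may retain a substantial fraction of summer output. Even your summer reference is probably too low. Setting negatives to zero fixes neither end, and the halfway point could shift.

Use the following plan for every date.

1. Load the calibrated chamber with 0.5 mL of 50 mM HEPES-KOH (pH 7.5), 5 mM MgCl₂, 100 mM sorbitol, 250 µM PPBQ and 500 µM ferricyanide at 10–12 °C. Your thawed thylakoids need no uncoupler.
2. With the chamber closed, deliver nitrogen by needle until oxygen reads zero.
3. Inject 50 µg of chlorophyll as thylakoids in the dark. The injection brings oxygen back, so keep the gas flowing until you regain zero, which takes around ten seconds.
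4. Shut off the nitrogen, seal with no trapped bubbles and illuminate at once for 60 seconds.
5. Replace your one-minute average with an early linear slope, since the oxygen produced can fuel uptake again. The rate in µmol O₂/mg chlorophyll/hour is drift-corrected slope (nmol/mL/min) × volume (mL) × 60 ÷ chlorophyll (µg). Record the 60-second yield as well. Both are net quantities.
6. Measure matched aliquots in air for early, middle and late dates. Purging has only a small evidence base, and lower or reversed traces in air will confirm the interference in your trees.
7. Express the purged rates relative to the purged summer mean and fit them against accumulated warmth, leaving the lower plateau free to lie above zero.

Read off where the curve crosses half of summer activity, which may differ from its inflection point, and estimate uncertainty from your biological replicates.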